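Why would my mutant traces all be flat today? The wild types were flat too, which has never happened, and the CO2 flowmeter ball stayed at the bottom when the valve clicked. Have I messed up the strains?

Your strains are very probably fine. A ball that stays at the bottom means the CO2 wasn't flowing, which explains why both genotypes were flat. The click only tells you that the solenoid is getting power.

Check these in order, with no worm mounted:

- The cylinder may be closed or empty. Open it, read the contents gauge and replace it if needed.
- The regulator outlet or flowmeter needle valve may be shut. Restore your usual pressure and flow.
- A line may be kinked, blocked or disconnected. Work downstream from the regulator at low pressure, reopening one joint at a time to find where the gas stops.
- The valve may be sticking. If gas reaches its inlet but doesn't leave when switched, clean or replace it.

Once the ball rises, confirm that gas reaches the chamber end by bubbling it through water. Weakly buffered bromothymol blue turning yellow will confirm that it contains CO2. Then record two or three wild types before using any mutants. If they're still flat, check for leaks at the chamber and verify the cylinder's mixture.

Log today's traces as a failed stimulus and exclude them for both genotypes. Starting each session with a flow check and one wild type will catch this early.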